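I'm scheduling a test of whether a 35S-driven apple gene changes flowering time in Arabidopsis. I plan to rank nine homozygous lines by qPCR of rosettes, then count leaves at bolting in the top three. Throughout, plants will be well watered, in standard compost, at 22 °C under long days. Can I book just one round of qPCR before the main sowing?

Best answer: Picking lines in advance can go wrong when the later experiment changes the conditions that set RNA levels. In a salt assay, for instance, a strong 35S transcript can fade and conceal a tolerance effect, so those lines should be measured with and without salt and chosen on their stressed values.

That requires a stress treatment, and you have none. Your plants will be ranked and scored in the same comfortable conditions, so the ordinary screen is appropriate.

Book one round, with three biological replicates per line. Then sow your top three alongside wild type, randomise the pots and count leaves as planned.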